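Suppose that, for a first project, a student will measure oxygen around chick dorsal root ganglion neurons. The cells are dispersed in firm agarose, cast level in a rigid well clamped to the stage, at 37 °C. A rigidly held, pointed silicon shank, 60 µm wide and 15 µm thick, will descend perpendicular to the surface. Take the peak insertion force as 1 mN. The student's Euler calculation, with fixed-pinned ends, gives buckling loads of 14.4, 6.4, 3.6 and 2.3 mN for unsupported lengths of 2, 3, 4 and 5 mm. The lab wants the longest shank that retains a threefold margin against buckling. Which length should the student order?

A threefold margin on 1 mN requires a buckling load of at least 3 mN. The listed values make 4 mm the candidate, provided the bending axis and end conditions are right.

The shank bends most easily through its thickness, for which the second moment of area is 60 × 15³/12, or about 16,900 µm⁴. With a silicon modulus near 170 GPa, the fixed-pinned load at 4 mm is 3.6 mN, so the student has used the correct axis. The rigid holder justifies the fixed upper end.

The lower end matters more, because a tip free to move sideways would reduce the buckling load about eightfold, to 0.44 mN. However, a point descending perpendicular to a level surface has little tendency to skate, and the clamped, rigid well prevents the sample from sliding. Moreover, 0.44 mN spread over even the full cross-section is about 0.5 MPa, well above the fracture stress of ordinary agarose gels. The point therefore embeds before the free-tip buckling load is reached.

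Once embedded, the tip could still push the gel sideways. The restraint needed is of the order of load divided by length, about 1 N/m. Taking firm agarose to have a modulus of some tens of kilopascals, an embedded length of 100 µm supplies several newtons per meter. This is a rough estimate, but restraint grows with further penetration while the exposed length shrinks. The dispersed neurons are too soft to act as obstacles, and 37 °C neither melts set agarose nor appreciably softens silicon.

The fixed-pinned model is thus reasonable, and buckling is unlikely at the stated force. The student should order the 4 mm shank, which has a margin of 3.6, whereas 5 mm gives only 2.3.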